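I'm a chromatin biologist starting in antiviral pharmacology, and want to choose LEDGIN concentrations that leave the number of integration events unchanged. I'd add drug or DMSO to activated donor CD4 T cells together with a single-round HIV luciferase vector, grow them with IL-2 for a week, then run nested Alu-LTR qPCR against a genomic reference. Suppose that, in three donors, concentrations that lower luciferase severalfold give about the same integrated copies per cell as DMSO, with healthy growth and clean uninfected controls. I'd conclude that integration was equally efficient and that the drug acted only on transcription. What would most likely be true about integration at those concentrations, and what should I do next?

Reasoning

Is the transcription reading plausible? On its face, yes. LEDGINs redirect integration away from active genes, and the resulting proviruses tend to be quieter. But they also inhibit integration itself, at overlapping concentrations. Could fewer initial events still give equal copies a week later?

I first consider the assay. Does retargeting distort Alu-LTR detection? It can, because amplification depends on distance to an Alu element. But leaving Alu-rich genes should lower the drug signal. That would not hide an integration defect. Could unintegrated DNA contribute? Some could, though nested amplification and a week of division reduce its weight. Could effects on particle maturation matter? They should not, since the vector was made without drug and cannot spread.

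What else happens during that week? The cells compete. Copies per cell on day seven reflect integration, survival and division together. Activated T cells that express an HIV vector strongly can arrest or die, especially if it retains Vpr or other viral genes. DMSO cultures would start with more proviruses and preferentially lose the active ones. Treated cultures would start with fewer, quieter proviruses and retain them better. The two values could converge.

Does healthy growth exclude this? No. Uninfected cells probably dominate the culture and would conceal the loss. Three donors would simply repeat the same selection. A minimal vector expressing only luciferase would weaken my argument, but common single-round reporters keep several viral genes.

I think integration was most likely reduced at those concentrations, with later selection masking the difference. Reduced transcription may well contribute too. My confidence is moderate and depends on the vector.

I would repeat the titration and measure integrated copies at about 48 hours, keeping day seven for comparison. I would include a raltegravir arm to define background from unintegrated DNA, which matters more early on. Choose only concentrations that match DMSO at the early point, and be prepared to find none that also lower luciferase severalfold.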